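How much function survives a disabling mutation?

The chloride channel CLC-0 has a fast gate and a slow one. Its Y512A mutant supposedly holds the slow gate open, letting the fast one be studied alone. But slow closures continue, get counted as fast ones, and make the fast gate seem less often open.

The yeast proteasome's cap grips its core with three-residue tails. Trim one residue from the Rpt2 tail and the complex still withstands a destabilising protein, possibly because the stump holds on. Removing all three exposes the tail's contribution. In both cases, partial loss passes for complete loss.

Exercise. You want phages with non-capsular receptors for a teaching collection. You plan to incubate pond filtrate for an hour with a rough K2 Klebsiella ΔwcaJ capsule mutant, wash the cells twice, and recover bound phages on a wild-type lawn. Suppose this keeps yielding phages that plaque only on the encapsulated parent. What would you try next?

Solution. The selection assumes that a single change removes a whole structure, but any remnant can go on working. Like the trimmed tail, the bait may still offer a grip, so capsule phages would be collected as capsule-independent. Unlike long channel closures, these unwanted events have no established time cutoff, so examine the bait itself.

Even rough, plaque-resistant ΔwcaJ cells can carry large polysaccharide, which probably explains why they can capture most of a phage within an hour when similar mutants capture hardly any. Not every lab finds this, so test yours. Measure adsorption of a recovered phage to at least two different capsule mutants at 10 and 60 minutes, and to wild type before progeny emerge. Compare their extracts by 12% SDS-PAGE with alcian blue. Repeat the selection with a mutant that lacks material above 250 kDa and barely binds that phage.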